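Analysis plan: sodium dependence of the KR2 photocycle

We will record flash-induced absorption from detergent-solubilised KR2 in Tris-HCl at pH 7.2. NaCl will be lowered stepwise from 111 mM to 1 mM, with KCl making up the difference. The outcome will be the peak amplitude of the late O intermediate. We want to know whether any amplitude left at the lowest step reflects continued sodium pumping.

The lowest step will not be treated as a sodium-only response. Under these conditions, 110 mM KCl produces a small O signal where 1 mM NaCl alone gives scarcely any. Since reports vary among laboratories, we will test our preparation by also recording in 1 mM NaCl without potassium, at pH 7.2. We will subtract that amplitude from the amplitude with KCl and report the difference as KCl-dependent. O, whether present or absent, does not identify the transported ion. Any conclusion about continued sodium pumping will rest on transport recordings.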